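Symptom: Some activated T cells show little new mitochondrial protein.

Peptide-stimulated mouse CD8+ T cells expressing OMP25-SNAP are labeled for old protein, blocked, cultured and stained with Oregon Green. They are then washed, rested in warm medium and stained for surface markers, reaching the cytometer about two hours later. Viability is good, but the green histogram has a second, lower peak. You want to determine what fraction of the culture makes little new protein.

Likely cause: The dim cells may have labeled normally and then lost signal through autophagy. Nearly all activated CD8+ cells start out green, and about two warm hours is enough for a separate dim peak to develop. Counting that peak confuses rapid clearance with low synthesis, and standardizing the delay will not help.

Fix: Remove the warm rest. Follow Oregon Green with two or three cold washes, spinning for five minutes at 4°C. Keep essential antibody staining brief and on ice, then acquire immediately. Judge synthesis from this sample. If it barely exceeds tag-negative or freshly blocked cells, wash more or lower the dye concentration. Should a warm rest prove unavoidable, use the shortest that clears background and verify that subsets retain signal similarly.

Confirmation: Straight after labeling, place aliquots at 37°C with vehicle or 20 nM bafilomycin A, and measure at 30, 60 and 120 minutes. Clearance is indicated if the lower peak is initially absent, develops in vehicle and is smaller with bafilomycin. Protection may be only partial. Two hours with 1 µM CCCP supplies a positive control for loss. These checks do not distinguish acid quenching from protein destruction.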